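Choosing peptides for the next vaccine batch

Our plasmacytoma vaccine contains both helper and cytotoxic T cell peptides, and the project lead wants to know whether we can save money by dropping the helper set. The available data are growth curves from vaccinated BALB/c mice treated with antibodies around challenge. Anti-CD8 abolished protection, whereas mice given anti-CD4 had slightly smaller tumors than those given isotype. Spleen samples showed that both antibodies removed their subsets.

Calling CD4 cells dispensable could discard useful peptides. Even plasma cell tumors may express CD4, so the antibody could suppress the tumor while removing protection. Evidence for this is thin and its size is unknown, so check our line.

1. Stain the challenge stock and tumors from untreated mice with the depleting clone, because clean spleen depletion says nothing about tumor binding. Use Fc block, viability dye, isotype and splenocyte controls, and gate out host lymphocytes.
2. Compare anti-CD4 with isotype in unvaccinated mice. Slower growth could reflect direct action or regulatory T cell removal. Persistence in hosts lacking T cells favors direct action.
3. If the tumor stains, transfer negatively selected T cells from vaccinated donors, with and without the CD4 fraction, into naive mice before challenge. This tests necessity without exposing the tumor to antibody. First confirm that the complete transfer protects.
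4. Keep the helper peptides meanwhile, and record the CD4 role as undetermined. Before dropping them, compare both formulations, since depletion at challenge does not test help during priming.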